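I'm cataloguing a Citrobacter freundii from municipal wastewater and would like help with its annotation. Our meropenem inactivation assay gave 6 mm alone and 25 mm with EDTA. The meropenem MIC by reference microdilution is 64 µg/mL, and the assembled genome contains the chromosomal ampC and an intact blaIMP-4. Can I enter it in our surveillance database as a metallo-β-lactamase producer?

Yes, you can. This zone pattern is questionable in susceptible isolates lacking a matching gene, where a heavy inoculum may let a weak serine enzyme degrade meropenem and EDTA may merely suppress the cells. Your isolate is strongly resistant under reference conditions and has an intact metallo-β-lactamase gene, so the ordinary interpretation holds. The 19 mm gain exceeds the required 5 mm. Enter it as an IMP-4 metallo-β-lactamase producer, and attach the zones, MIC and genome record. No further inhibitor testing is needed.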